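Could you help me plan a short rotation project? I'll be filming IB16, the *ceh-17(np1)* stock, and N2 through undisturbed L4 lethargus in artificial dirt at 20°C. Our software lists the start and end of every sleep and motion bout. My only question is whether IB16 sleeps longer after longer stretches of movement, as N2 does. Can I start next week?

A hasty reading of total quiescence could call IB16 normal, since its background masks a deficit seen after outcrossing. However, you are asking only about bout lengthening, which is undetectable in this mutant whether outcrossed or not. The masking therefore doesn't affect your question.

Pair every sleep bout with the motion bout just before it. Fit sleep duration against motion duration for each worm, then compare slopes between strains. Expect a rise in N2 and no detectable rise in IB16. Start next week with the stock as it is.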